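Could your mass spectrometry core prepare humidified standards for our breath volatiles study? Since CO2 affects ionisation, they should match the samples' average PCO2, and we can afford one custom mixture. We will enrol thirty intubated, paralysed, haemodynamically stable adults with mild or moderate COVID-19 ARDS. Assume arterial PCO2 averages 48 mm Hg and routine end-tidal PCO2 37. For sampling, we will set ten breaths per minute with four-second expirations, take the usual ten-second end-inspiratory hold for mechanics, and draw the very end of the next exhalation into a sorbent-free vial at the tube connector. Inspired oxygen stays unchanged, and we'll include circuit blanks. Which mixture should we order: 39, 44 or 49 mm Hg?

The 37 mm Hg end-tidal value describes routine breaths, and the breath you are collecting is quite different. The 11 mm Hg gap below arterial arises largely because well-ventilated, poorly perfused lung contributes gas low in CO2, with some contribution from shunt. If that gap survived your manoeuvre nearly intact, 39 would be sensible, allowing a little for the longer expiration.

But the sample follows a ten-second hold and then four seconds of exhalation, so the last gas out has had about fourteen seconds without fresh ventilation. Blood keeps delivering CO2 throughout, pushing perfused alveoli towards mixed venous PCO2. In stable patients that is typically 4 to 6 mm Hg above arterial, or about 52 to 54 here. Arterial PCO2 is therefore no ceiling. Weakly perfused units also get time to catch up, while diffusion and cardiac mixing reduce differences between neighbouring regions. Taking the very end of the breath clears the airway dead space and favours slowly emptying units richer in CO2. Dropping to ten breaths per minute would, if it reduces ventilation, push the value higher still.

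The argument for 44 is that COVID-19 can leave some lung with no perfusion at all, which a hold cannot fully correct. However, diluting gas at about 52 down to 44 requires roughly fifteen percent of that final portion to remain effectively free of CO2. That would mean much of the routine dead-space effect persisting through the pause. It could happen in individuals with extensive vascular obstruction, but seems less likely as the average in stable, mild or moderate disease. A smaller residual dilution of five to ten percent gives about 47 to 49.

Paralysis prevents spontaneous efforts from interrupting the hold, and sampling at the connector limits dilution by circuit gas. Unchanged inspired oxygen removes another reason for CO2 to shift, and there is no sorbent to alter the collected mixture.

This is a physiological estimate, but the samples should average close to the arterial value. Order the 49 mm Hg mixture for the humidified standards.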